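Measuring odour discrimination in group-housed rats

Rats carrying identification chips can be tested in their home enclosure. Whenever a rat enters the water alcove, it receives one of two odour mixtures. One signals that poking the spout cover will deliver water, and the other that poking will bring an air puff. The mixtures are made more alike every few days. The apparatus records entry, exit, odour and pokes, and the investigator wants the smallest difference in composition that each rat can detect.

Calculate the threshold twice, once from all visits and once without the very brief ones. A rat that darts through the alcove probably never meant to drink, yet ordinary scoring credits it with withholding. This raises both the hit rate H (withholding to the punished odour) and the false-alarm rate F (withholding to the safe odour), compressing sensitivity and overstating the threshold.

Begin with histograms of safe-visit durations, with and without pokes, ideally from before punishment began. If there is a sharp early peak of pokeless visits, place a cutoff just beyond it, where almost no shorter visits contain pokes. Without such a peak, exclude nothing. Fix the cutoff before scoring, and remove every shorter visit, whatever its odour or response.

For each rat and mixture pair, estimate H and F from the same days as (pokeless visits + 0.5)/(visits + 1). The threshold is where d′ = z(H) − z(F) crosses 1, z being the inverse normal cumulative distribution.

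Report both thresholds and the fraction excluded for each odour. Some rats leave quickly because they recognised the punished mixture, so filtering can also discard real avoidance.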